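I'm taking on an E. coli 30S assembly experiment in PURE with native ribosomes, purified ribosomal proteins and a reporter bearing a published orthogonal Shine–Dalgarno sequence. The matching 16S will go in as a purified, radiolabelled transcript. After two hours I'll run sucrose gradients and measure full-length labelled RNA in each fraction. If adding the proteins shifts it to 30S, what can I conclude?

Old and new particles share a tube, so I should ask whether the old can generate the signal I'll attribute to the new. With a translation readout they can. Native ribosomes read supposedly orthogonal reporters at anything from undetectable levels to about 10% of normal, depending on the lab, which is why such assays need a local leak test.

But that route ends in reporter protein, and I'm measuring label put into the RNA beforehand. No amount of stray translation makes radioactive 16S. I'll keep the published pair and run the gradients as planned. The shift would support protein-dependent assembly into particles sedimenting like 30S, leaving their activity an open question.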